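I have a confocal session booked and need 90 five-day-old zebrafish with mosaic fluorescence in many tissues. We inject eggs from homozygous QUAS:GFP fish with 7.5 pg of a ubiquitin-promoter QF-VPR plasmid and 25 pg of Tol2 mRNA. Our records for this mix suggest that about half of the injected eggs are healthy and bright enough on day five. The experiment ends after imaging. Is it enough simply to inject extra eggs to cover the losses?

Yes, extra eggs will cover them. Scaling up fails when the driver kills almost every embryo that expresses it well, as you should expect with ubiquitous Gal4-VPR delivered through Tol2. The few survivors then probably carry little active driver. Your construct has the QF DNA-binding domain, which is much better tolerated with the same VPR activator. Your records also run through day five, so they cover the whole period you need.

The number to inject is the target divided by the usable fraction, which here is 90 / 0.5 = 180. Allow for a poor clutch by injecting about 230, drawn from at least three pairs. Calibrate the drop volume to keep the dose at 7.5 pg, since even QF-VPR is harmful at high doses.

Remove dead embryos daily and keep a dish of uninjected siblings for comparison. Before the session, select larvae for both normal shape and adequate brightness. You can go ahead with the driver, promoter and dose you already use.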